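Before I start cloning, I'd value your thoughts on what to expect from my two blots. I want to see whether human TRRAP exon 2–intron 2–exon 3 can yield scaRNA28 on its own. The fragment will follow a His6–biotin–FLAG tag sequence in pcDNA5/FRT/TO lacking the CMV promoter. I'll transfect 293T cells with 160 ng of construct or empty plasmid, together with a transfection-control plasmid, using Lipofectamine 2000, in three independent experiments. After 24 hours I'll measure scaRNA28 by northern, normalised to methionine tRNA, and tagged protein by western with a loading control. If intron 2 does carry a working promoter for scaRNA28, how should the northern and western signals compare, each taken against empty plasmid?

Let's draw the construct in order: tag, exon 2, intron 2 containing scaRNA28, then exon 3. A promoter inside the intron starts transcription downstream of the tag. Its RNA can contain scaRNA28, but it cannot encode the tag, and with CMV removed there is no intended source of tagged message.

Could the backbone supply one anyway? Transfected plasmids do support some cryptic transcription, and a spliced transcript running through the insert could yield both protein and scaRNA28. We would expect that to be weak. This vector also lacks an SV40 origin, so T antigen in 293T cells should not amplify it. It might give a trace band, but is unlikely to change the overall pattern.

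We also have native scaRNA28 in every lane. That sets a baseline and reduces the fold change, but a working promoter on many plasmid copies should rise above it, and the empty-plasmid lane measures it directly.

So we expect a stronger mature scaRNA28 band on the northern, while the western looks like empty plasmid, with little or no specific tagged protein. We should probe with anti-FLAG, since streptavidin also detects native biotinylated proteins, and include the CMV-containing version to show that this small fusion is detectable when transcribed. More RNA without protein would then support independent expression, and deleting the candidate promoter would confirm its source.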